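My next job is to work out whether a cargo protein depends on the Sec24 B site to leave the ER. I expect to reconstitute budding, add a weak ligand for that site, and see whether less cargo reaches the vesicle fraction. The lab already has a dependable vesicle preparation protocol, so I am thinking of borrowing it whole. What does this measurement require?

A protocol that makes good vesicles isn't automatically suited to probing one pocket. Standard budding buffer holds 110–160 mM acetate, and I know acetate lodges on the B-site arginines in human Sec24a crystals grown at 500 mM. Those residues also hold the carboxylates of export signals and 4-phenylbutyrate. If acetate competes at assay strength, which hasn't been established, my untreated sample would already be partly inhibited, and I could mistake a small drug effect for little dependence on the site.

So where would acetate get in? Permeabilization and the first wash don't matter, because I can wash it out. The last wash and reaction do, and I'll make those with 110 mM KCl, 20 mM HEPES pH 7.2 and 2 mM MgCl2. Coat stocks go into 500 mM NaCl. I also need equimolar NaCl to match sodium 4-phenylbutyrate, a tube without coat, and a B-site-independent cargo to correct for yield.

Chloride is a working condition, even if no paired test has shown it to be superior. I'll leave our routine preparations in acetate and do this job in chloride.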